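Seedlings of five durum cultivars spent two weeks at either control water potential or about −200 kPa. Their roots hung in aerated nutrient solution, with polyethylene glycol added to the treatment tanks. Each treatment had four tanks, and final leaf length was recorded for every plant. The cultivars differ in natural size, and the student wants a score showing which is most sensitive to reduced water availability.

Rank the cultivars by stressed leaf length divided by control leaf length. To see why, write stressed length as L = C × f, where C is control length and f is the fraction retained. Dividing by C removes natural size. In drying soil, f would also reflect hardening, which impedes roots and stunts leaves. These roots hang in liquid, so that contribution is absent. The lowest L/C therefore marks the greatest sensitivity to the imposed osmotic water stress. Calculate its uncertainty using tanks as replicates, and report the ranking.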